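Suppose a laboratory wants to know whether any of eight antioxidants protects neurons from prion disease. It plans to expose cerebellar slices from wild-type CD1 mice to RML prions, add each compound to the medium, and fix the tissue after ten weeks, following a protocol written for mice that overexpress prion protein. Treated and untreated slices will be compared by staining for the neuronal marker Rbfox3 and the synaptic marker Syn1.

At ten weeks these slices have no detectable loss for an antioxidant to prevent. Prion load levels off near day 77, but Rbfox3 and Syn1 fall measurably below age-matched controls only around day 140. The leading explanation is that prions multiply at roughly their pace in a living mouse, tenfold every 12 days, and degeneration follows weeks behind the plateau. Less favoured readings are that a slow decline only then becomes measurable, or that old cultures grow vulnerable.

The screen should therefore begin with a pilot. Titrate the inoculum and use the intended dose on two slice preparations. Include untreated infected slices, infected slices given a known anti-prion compound, and age-matched slices given uninfected brain homogenate. Harvest on days 84, 112, 140 and 168, placing most replicates at the last two. Measure the stained area of each marker in the granule layer, for example by averaging three fields per slice.

Budget for 24 weeks and a backup batch. Screen the antioxidants with day 168 as the primary endpoint if the pilot shows both loss and rescue there.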